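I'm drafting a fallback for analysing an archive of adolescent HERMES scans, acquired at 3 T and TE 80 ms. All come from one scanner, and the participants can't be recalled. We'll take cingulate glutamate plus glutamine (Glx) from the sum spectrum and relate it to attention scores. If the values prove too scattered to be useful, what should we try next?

Site differences are the familiar source of archive scatter, but you have only one scanner.

Consider instead that your chosen spectrum retains everything surrounding a weak target. Adding data preserves overlap, whereas subtraction can cancel it, which is probably why a subtracted measurement is sometimes steadier. Here, poorly separated Glx could bury an association with attention.

In adults, sum Glx can have a larger coefficient of variation than Glx from the GABA difference spectrum, and can track linewidth. The same can happen in adolescents, but evidence is mixed across labs, so check the ordering yourself.

Before opening the scores, fit the difference spectrum too, compare both measures' variation and linewidth correlations, and inspect frequency drift, which alters Glx co-editing. If the difference estimate is steadier, prespecify it, adjust for linewidth, and keep the sum as a sensitivity analysis. Label the findings exploratory, because neither reliably ranks adults as short-TE PRESS does, and rescaling cannot supply that missing agreement.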